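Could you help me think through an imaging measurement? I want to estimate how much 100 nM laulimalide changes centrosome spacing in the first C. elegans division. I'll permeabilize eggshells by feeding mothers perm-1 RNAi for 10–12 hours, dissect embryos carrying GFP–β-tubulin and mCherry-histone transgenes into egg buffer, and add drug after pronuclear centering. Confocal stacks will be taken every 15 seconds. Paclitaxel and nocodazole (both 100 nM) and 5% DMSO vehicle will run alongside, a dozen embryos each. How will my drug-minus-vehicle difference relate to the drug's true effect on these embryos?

I first wonder whether every embryo will receive the drug. Any that kept an intact permeability barrier would behave like controls and shrink the mean difference in proportion, so a quarter unexposed would cost a quarter of the effect. However, perm-1 feeding for this long should permeabilize most newly made embryos, and the paclitaxel and nocodazole groups give a useful indication of access. I expect little dilution, and adding FM4-64 after imaging could confirm entry in individual embryos.

Next I consider the 5% DMSO, which can affect microtubules and adds an osmotic load. Provided the laulimalide solution has the same final DMSO concentration and is added the same way, those shared effects subtract out. To hide the drug's action, the vehicle would have to nearly collapse or arrest the spindle itself, which I don't expect over this brief exposure and which your vehicle movies would plainly reveal.

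Timing could matter too, since only a few minutes separate centering from anaphase. A small, lipophilic drug should enter a permeable embryo quickly, though, and the centrosomes still have spindle assembly and elongation ahead of them. Stacks every 15 seconds will resolve those changes well.

I therefore expect your drug-minus-vehicle difference to be a fair estimate of the true effect of adding 100 nM laulimalide at that stage in these embryos, without a large systematic bias. Measure spacing in three dimensions and align the traces to nuclear envelope breakdown, so that spindle tilt and timing differences don't masquerade as changes in distance.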